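Anyone imaging calcium would assume that a brief rinse in saline leaves cells unchanged. Yet within minutes it raises the responses of astrocytes carrying one APOE variant, probably through loss of serum lipoproteins, and hides their difference from cells carrying another.

Plant biologists face a related problem. The bacteria that carry test genes into cotton seedlings also activate wound genes, so apparently normal activity may reflect infection. In both fields, cells answer the preparation before they answer the experiment.

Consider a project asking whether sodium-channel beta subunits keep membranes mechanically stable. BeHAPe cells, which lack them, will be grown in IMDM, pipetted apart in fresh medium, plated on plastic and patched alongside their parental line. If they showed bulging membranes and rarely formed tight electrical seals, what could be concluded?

Very little could be said about the subunits. Like the rinse and the infection, dispersal may create the behaviour being scored, exaggerating the fragility of undisturbed cells. Shear and fresh medium are reported to promote these bulges, called blebs, in BeHAPe. Restoring beta subunits does not cure them, and an off-target mutation is the probable cause.

Obtaining usable cells takes gentler handling, which helps only partly. Prepare conditioned medium by filtering it from a culture kept a week beyond confluence. Lift cells with Versene the day before recording, keep them in that medium, and disperse them through 10 µm mesh with minimal pipetting. Patch within about 30 minutes of transfer to bath solution.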